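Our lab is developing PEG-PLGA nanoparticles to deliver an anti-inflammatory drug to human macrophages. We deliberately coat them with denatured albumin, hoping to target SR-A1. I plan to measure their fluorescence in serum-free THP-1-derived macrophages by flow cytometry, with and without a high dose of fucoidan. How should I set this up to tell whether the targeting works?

Saturating fucoidan can raise uptake of protein-free particles, which can disguise receptor blockade. This occurs with polymersomes in serum-free RAW 264.7 cells, but may not in your system, so measure it.

Give washed cells bare and coated particles, each with and without fucoidan. For each replicate, divide the background-subtracted fucoidan median by its vehicle counterpart, and test the coating-by-fucoidan interaction on log fluorescence. If bare uptake climbs, falling coated uptake supports recognition, while flat coated uptake may conceal blockade. Confirm SR-A1 by knockdown.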